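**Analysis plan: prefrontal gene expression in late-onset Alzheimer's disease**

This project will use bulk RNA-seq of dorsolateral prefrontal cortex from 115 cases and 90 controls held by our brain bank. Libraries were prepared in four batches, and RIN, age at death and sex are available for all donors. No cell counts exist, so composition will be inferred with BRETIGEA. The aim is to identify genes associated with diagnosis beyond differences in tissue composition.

The natural first move is to enter all six available cell scores. We will instead prespecify five, because BRETIGEA's oligodendrocyte progenitor (OPC) markers are nearly uncorrelated in older cortex, leaving a score that depends heavily on marker choice.

Before testing genes, we will check this decision for every type:

1. Coherence will be the median Pearson correlation between pairs of the top 100 markers. We will read about 0.1 as weak and about 0.4 or above as adequate, recognizing that these thresholds are unvalidated.
2. Stability will be the correlation between estimates from 100 random selections of 50 of the leading 500 markers, or 25 of 250 for OPCs.

Types poor on both measures will be omitted, and OPCs will be restored only if they perform well. The anticipated model, using SVD scores and expression without prior covariate correction, is:

`~ diagnosis + batch + RIN + age + sex + neuron + astrocyte + microglia + oligodendrocyte + endothelial`

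How far an OPC term would distort the gene list is unknown, so a sensitivity analysis will add it.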